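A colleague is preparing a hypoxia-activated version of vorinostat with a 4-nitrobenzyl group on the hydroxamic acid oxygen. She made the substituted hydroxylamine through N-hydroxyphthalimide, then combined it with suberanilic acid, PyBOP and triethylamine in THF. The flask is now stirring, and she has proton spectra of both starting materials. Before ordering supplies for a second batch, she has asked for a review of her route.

Coupling a preformed alkoxyamine is the standard way to make such a prodrug, and its weakness is that the alkoxyamine must survive long enough to react. That becomes a real obstacle with the 1-methyl-2-nitroimidazol-5-ylmethyl mask, whose hydroxylamine is unstable. For that group, one makes the hydroxamic acid first, with other nucleophilic nitrogens protected, and alkylates it with the chloromethyl nitroimidazole using sodium hydride in cold DMF.

Her mask, however, is 4-nitrobenzyl. Its hydroxylamine is a well-behaved reagent, so her route is sound and she should order the same supplies again. Coupling fixes the attachment at oxygen, whereas reversing the order would introduce the hazards of sodium hydride in DMF for no clear gain.

She should follow consumption of the acid, work up and purify as usual, and expect roughly 60–90%. NMR and LC-MS will confirm the product. Before any cell work, she should also check for free vorinostat by HPLC, since traces would make the prodrug look less selective for hypoxia.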